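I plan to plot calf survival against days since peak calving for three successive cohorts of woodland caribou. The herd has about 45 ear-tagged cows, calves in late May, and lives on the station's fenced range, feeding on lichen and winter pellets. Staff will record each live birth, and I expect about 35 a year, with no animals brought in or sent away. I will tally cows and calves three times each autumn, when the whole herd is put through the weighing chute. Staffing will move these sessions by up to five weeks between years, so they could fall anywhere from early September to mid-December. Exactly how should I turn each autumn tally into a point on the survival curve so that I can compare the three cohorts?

Would I use the customary ratio of calves to cows? It mixes survival with birth rate and cow mortality, and it rises whenever a cow dies. It stands in for survival when births are unknown, but here they are recorded, so I can use them directly.

Could a calf be absent without having died, or present without belonging to the cohort? The range is fenced, nothing is transferred and the whole herd passes through the chute, which largely disposes of both. Autumn calves should be distinguishable from yearlings by size and weight, and orphans get counted without needing to be matched to a cow.

Should I start from the first autumn count? No, because that would discard the early weeks, when I would expect most deaths.

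Do the shifting dates spoil the comparison? They could if I compared sessions by their order, since one cohort might be five weeks older. Plotting actual elapsed days handles that, provided I compare cohorts over the ages their tallies share. Survival between two tallies must lie between their values, so I need not assume a constant death rate.

How fine a difference could I see? If 28 of 35 survive, survival is 28/35 = 0.80. That is exact for the cohort, but as an estimate of underlying survival its standard error is √(0.80 × 0.20/35), about 0.07, so a few calves' difference means little.

What would I plot, then? For each tally, x is the tally date minus that year's peak calving date, defined each year as the median birth date, and y is the calves counted divided by that year's total live births. I would show three points per cohort and leave cows out of the calculation. I am confident that this gives comparable survival from birth, and I expect fairly flat autumn curves.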